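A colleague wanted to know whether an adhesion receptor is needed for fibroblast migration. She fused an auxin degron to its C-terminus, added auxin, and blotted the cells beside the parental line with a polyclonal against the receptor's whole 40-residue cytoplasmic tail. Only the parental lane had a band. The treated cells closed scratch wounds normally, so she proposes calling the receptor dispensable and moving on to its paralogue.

The receptor may still be there. A tail polyclonal can depend on the free C-terminus, so tagging alone can erase the band, even with every residue retained and denatured. Normal migration might simply mean that the degron failed.

Before changing targets, she should blot tagged cells with and without auxin, beside parental cells, using an ectodomain antibody. She needs a band at receptor mass plus tag mass without auxin, and that band must fall with auxin. Until she has both, the scratch assay cannot tell her whether the receptor is dispensable.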